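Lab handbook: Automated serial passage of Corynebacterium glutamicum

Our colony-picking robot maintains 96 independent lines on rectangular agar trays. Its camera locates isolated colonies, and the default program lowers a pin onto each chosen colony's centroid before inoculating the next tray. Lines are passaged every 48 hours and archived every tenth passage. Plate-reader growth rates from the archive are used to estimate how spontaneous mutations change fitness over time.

1. Disable direct pin transfer. Hitting the centroid every time samples the starved interior, which can select slow, stress-tolerant cells and overstate fitness loss. An offset toward the perimeter would favor fast growers instead.
2. Assign a coordinate before inoculation and use the nearest isolated colony. This keeps appearance out of the choice.
3. At 48 hours, harvest that colony completely, avoiding its neighbors. Use a hand loop if the robot cannot collect the outer ring. This step matters most, because mixing a pin sample cannot recover cells left behind.
4. Disperse the harvest in 1 mL of sterile phosphate-buffered saline until it is free of clumps. All viable cells then have equal odds of being propagated.
5. Spread without delay, using a previously tested dilution, so that new colonies grow well apart.
6. Determine viable cells per colony, N, at each archiving. A passage represents roughly log₂N generations, which allows comparisons per generation.
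7. Label older lines as centroid-picked and compare their stress survival with the founder's. The size of the bias has not been established for this species.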